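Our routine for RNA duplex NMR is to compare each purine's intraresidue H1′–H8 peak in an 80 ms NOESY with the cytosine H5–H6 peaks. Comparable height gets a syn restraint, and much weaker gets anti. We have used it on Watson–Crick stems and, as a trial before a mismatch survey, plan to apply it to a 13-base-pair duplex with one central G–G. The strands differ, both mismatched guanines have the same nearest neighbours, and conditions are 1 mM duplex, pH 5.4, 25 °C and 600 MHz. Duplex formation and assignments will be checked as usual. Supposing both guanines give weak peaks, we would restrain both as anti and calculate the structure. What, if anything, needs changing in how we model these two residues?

The routine rests on a large distance contrast. H1′–H8 is about 2.5 Å in a syn purine, similar to cytosine H5–H6, and about 3.7 Å in an anti purine, giving roughly a tenfold weaker NOE. Spin diffusion at 80 ms should not erase that contrast, and the usual checks address hairpins and misassignment.

Peak height, however, reports distance only when the compared resonances have similar linewidths and populations. That is reasonable within a Watson–Crick stem, but here the reference cytosines are stably paired while the guanines may not be. A G–G mismatch commonly pairs one syn base with one anti base. Since both guanines have the same nearest neighbours, neither has an obvious reason to be the syn partner, and the syn–anti and anti–syn arrangements could be similarly populated. Having different strands makes the residues separately assignable without preventing that exchange.

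Each guanine would then be syn about half the time. Very fast exchange would leave roughly half the full syn intensity, which might be noticed as ambiguous. But flipping also changes chemical shifts, and a difference of 0.5 ppm is 300 Hz at this field, so exchange around the millisecond range could broaden both peaks severely. Slow exchange would instead divide the intensity between two sets of resonances. The rate at 25 °C is unknown, and nothing about pH 5.4 excludes these cases.

Two weak peaks could therefore come from a pair that always contains one syn guanine. Restraining both as anti would force a conformation that may scarcely exist, and the calculation could still converge neatly.

The routine should be kept for the stems, but both mismatch glycosidic angles should be left unrestrained on this evidence. Before interpreting the mismatch, compare its H8 linewidths and integrated NOEs with the stem's at lower and higher temperatures. Signs of flipping would call for separate syn–anti and anti–syn models, and anti restraints should be added only if both guanines stay sharp with small NOE volumes.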